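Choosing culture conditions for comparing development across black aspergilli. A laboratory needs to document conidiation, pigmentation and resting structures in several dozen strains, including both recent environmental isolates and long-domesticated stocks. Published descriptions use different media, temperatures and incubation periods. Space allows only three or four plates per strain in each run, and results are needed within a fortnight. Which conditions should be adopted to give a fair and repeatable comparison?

I would use four plates per strain: Czapek yeast autolysate agar (CYA) at 25°C, malt extract agar (MEA) at 25°C, CYA at 37°C, and MEA with 1% (v/v) Triton X-100 at 30°C. The first three are standard in Aspergillus taxonomy, so your results will be comparable with modern descriptions. CYA shows colony and reverse colour, MEA suits conidial heads and microscopy, 37°C separates strains by heat tolerance, and Triton induces sclerotia in many A. niger strains, including laboratory stocks that otherwise make essentially none. If only three fit, drop the 37°C plate.

Pour 25 mL per 90 mm dish, use one batch of each ingredient, and include copper and zinc trace elements, because copper shortage makes conidia paler. Grow all strains once on MEA beforehand to even out their histories. Then inoculate the standard plates at three points with 1 to 2 µL each of about a million conidia per mL, suspended in 0.2% agar with 0.05% Tween 80 to prevent stray colonies. On Triton, spread about 25 conidia to get separate colonies. Supplement all plates alike if any stocks are auxotrophs.

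Incubate in darkness, unsealed, since wrapping can suppress conidiation. Randomise positions and include the same reference strain in every run, plus a known sclerotium producer. Check colony margins on Triton for sclerotia on day 6. On day 7, use the standard plates to measure diameters, score conidiation on a fixed scale, and photograph both sides beside a colour card. Return the 25°C and Triton plates until day 14, then look for sclerotia under a stereomicroscope, including beneath the conidial heads. Colonies on one plate are not independent, so true replication needs a second run from fresh inoculum.

Triton may not work in other black aspergilli, so if sclerotia are the priority, replace the 37°C plate with oatmeal agar at 25°C to give them another chance to form. CYA bearing autoclaved raisins also induces them in some otherwise reluctant strains, though it is harder to standardise. If your main comparison is with laboratory genetics papers, replace the 37°C plate with defined minimal medium at 30°C.

Report induced and spontaneous sclerotia separately, and record negatives as "no sclerotia by day 14 under these conditions". Many strains, particularly domesticated ones, rarely make them without induction, and others need three or four weeks, so keep the negative plates longer if you can.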